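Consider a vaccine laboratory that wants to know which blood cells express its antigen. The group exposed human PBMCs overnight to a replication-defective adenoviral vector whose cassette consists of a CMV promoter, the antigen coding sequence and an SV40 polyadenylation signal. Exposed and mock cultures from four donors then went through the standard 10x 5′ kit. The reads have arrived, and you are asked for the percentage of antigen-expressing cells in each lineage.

These reads begin when an oligo-dT primer anneals to RNA inside a droplet, usually at a poly(A) tail, and the resulting cDNA acquires a cell barcode. So ask what sort of RNA your vector makes.

With arenavirus vectors such as LCMV or Pichinde, that question can mislead you. Their RNAs have no tails, so people dismiss good libraries or order custom primers, even though the unmodified 5′ kit detects those RNAs readily.

Now look at our cassette. It ends in a polyadenylation signal, so the antigen message is tailed like a host message. We have no special capture question to settle, and we proceed as for any transgene.

Add the transcribed part of the cassette to the human reference as an annotated gene, and align every sample to it. Label the lineages from host genes. For each donor and lineage, divide the number of cells with antigen counts by the total number of cells. Confirm that mocks are negative, inspect empty droplets for ambient RNA, and report your percentages.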